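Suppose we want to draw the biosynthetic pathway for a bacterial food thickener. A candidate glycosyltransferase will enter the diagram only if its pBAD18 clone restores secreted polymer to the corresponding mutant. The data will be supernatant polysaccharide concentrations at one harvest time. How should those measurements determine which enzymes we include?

Harvested polymer is roughly secretion per cell multiplied by cell number, summed over time. If induction reduces either factor, a correct gene can read low. Uninduced cultures need not read low, because zero arabinose does not guarantee zero enzyme. Indeed, Erwinia amylovora EAMY_2231, the only established example, rescues secretion uninduced but fails under standard induction.

Induced readings alone could therefore delete a real pathway step. Test each candidate without glucose at zero and 0.2% (w/v) arabinose, against its empty-vector mutant. Leave double failures undecided, and include enzymes that reproducibly rescue under either condition.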